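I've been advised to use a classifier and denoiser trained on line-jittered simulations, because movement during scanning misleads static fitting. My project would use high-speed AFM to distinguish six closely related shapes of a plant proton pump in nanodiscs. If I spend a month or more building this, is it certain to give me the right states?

No. In simulated SecYAEG–nanodiscs, interline motion more than halves static fitting's exact-state accuracy, and the network largely prevents misassignment given the same simulator and structures. Real-frame support amounts to a few images from one condition, and transfer to your pump is unsettled.

First fit a few hundred known-state simulations with and without matched jitter. Six similar shapes will probably get confused. If so, train with jitter covering your distortion, validate on held-out trajectories and two real known-state samples, then assign states by network and fit orientation to the denoised frames.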